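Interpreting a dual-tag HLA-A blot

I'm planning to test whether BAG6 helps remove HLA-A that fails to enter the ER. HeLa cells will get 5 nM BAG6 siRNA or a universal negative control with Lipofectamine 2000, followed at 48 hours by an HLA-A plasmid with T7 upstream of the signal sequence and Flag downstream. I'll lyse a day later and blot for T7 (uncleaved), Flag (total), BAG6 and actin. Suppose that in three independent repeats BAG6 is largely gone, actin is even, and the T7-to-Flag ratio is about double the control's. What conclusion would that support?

Signal peptidase removes the T7 tag along with the signal sequence when HLA-A enters the ER, so T7 at full-length size marks uncleaved protein, while Flag marks both forms. The released peptide is too small to contribute to that band. Dividing by Flag largely corrects for differences in plasmid uptake and expression, so a doubled ratio means that uncleaved protein makes up about twice its usual share.

One concern is that the siRNA silences other genes through partial matches, which a universal negative control would not reproduce. To explain this result, an unintended target would have to affect precursor handling selectively and strongly enough to double the ratio. A general change in expression would mostly cancel, and 5 nM is a low dose that reduces such effects. BAG6, meanwhile, is demonstrably depleted and is known to capture exposed hydrophobic segments on mislocalised proteins for degradation. An off-target explanation is possible but considerably less likely.

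The ratio could also rise because mature HLA-A falls or because ER entry becomes less efficient. The first is visible on the existing blots, as a fall in Flag relative to actin without a rise in T7. The second cannot be excluded by a steady-state measurement, but HLA-A normally enters through the signal recognition particle pathway, which does not require BAG6, so slower disposal is the more natural explanation.

The result would support the conclusion that BAG6 limits the accumulation of signal-uncleaved HLA-A, most likely by promoting removal of molecules that fail to enter the ER. It would not by itself demonstrate direct binding or a twofold change in degradation rate. A cycloheximide chase of the T7 band would test removal directly, and a second siRNA or resistant BAG6 rescue would confirm the attribution.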